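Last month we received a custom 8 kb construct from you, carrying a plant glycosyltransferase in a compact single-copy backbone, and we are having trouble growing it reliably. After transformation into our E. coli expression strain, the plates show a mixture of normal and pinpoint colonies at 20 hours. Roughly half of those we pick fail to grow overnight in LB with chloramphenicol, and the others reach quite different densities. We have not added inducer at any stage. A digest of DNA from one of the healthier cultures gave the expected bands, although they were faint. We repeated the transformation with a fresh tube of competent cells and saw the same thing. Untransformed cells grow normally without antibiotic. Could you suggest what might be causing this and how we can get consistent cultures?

The first thing I would check is your chloramphenicol concentration. The usual 25 to 34 µg/mL can be too much for a single copy of the resistance gene, giving pinpoint colonies and erratic overnight growth. Use 10 to 12.5 µg/mL in both plates and broth, allow 60 to 90 minutes of recovery in SOC, and give the plates a full 24 hours. Faint digest bands are normal at this copy number, so prepare DNA from 5 to 10 mL of culture.

If you are already using that concentration, the likeliest cause is plasmid loss. Compact backbones sometimes omit the partition locus, without which a single-copy plasmid is often missed by one daughter cell at division. Look on the map for sopABC or parABS, including the binding site. If it is missing or incomplete, the lasting fix is to restore it or move the gene to a backbone that has it. Extra antibiotic will not help.

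The third possibility is leaky expression of a protein that burdens the cells, which can happen without inducer. For a lac, T7lac or arabinose promoter, add 0.5% glucose to plates and starters, and grow at 30 °C.

To distinguish these, spread one transformation on your current concentration, on 12.5 µg/mL, and on 12.5 µg/mL with glucose, alongside the empty backbone if you have it. Rescue by less antibiotic points to excessive selection, while rescue by glucose, or trouble only with the insert, points to toxicity. Also plate a selective culture on plain LB and patch 50 colonies onto 12.5 µg/mL. Many sensitive colonies indicate loss, and the same result with the empty vector implicates the backbone.

Once growth is even, confirm a clone by whole-plasmid sequencing, since healthy growers can carry mutations that a digest misses, and freeze a stock. If it remains uneven, send us the order number, strain and plate results so that we can discuss moving the gene to a tightly regulated p15A vector.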